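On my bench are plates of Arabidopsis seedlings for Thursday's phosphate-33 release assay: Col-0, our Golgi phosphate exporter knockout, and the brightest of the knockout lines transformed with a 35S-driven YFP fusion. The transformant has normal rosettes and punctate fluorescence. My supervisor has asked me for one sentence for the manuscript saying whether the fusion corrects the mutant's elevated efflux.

A quick run could have me calling a working fusion inactive. Heavy overexpression can push efflux as high as the knockout's, probably because a little protein reaches the plasma membrane and exports phosphate there. Normal rosettes and bright puncta do not exclude this. I will base the sentence on at least two native-promoter lines with transcript near Col-0, asking whether medium counts divided by medium plus tissue counts return to normal. The 35S construct gets its own gain-of-function test, against empty vector in wild-type leaves.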